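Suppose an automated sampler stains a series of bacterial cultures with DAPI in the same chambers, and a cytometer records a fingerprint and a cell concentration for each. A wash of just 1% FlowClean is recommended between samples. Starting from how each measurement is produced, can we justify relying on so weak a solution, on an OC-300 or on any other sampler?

Dilute the cleaner to 1% in ultrapure water, send it through all ports, chambers and syringes after every measurement, and rinse twice with ultrapure water. This follows from two demands on a shared chamber.

First, each sample is stained where the wash has just been, so the wash must leave its fingerprint intact. On the OC-300, neat and 10% FlowClean slightly shift the fingerprint of live Kocuria rhizophila despite rinsing, plausibly through protease in leftover droplets. The 1% solution does not.

Second, each sample inherits a fraction c of its predecessor's concentration S. With background G, a water blank reads B = G + cS, so c = (B − G)/S. On that sampler, 1% cleaner holds c to around 1–4%, much as 10% does, while neat cleaner is no better than water for some species.

Neither argument guarantees the outcome for other hardware, organisms or mixtures. There, split a culture, measure G, and alternate a few samples and blanks under water, 1% and your existing wash.

Use 1% for DAPI fingerprinting on the OC-300, and accept it elsewhere when fingerprints match water washing and c is near the minimum.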